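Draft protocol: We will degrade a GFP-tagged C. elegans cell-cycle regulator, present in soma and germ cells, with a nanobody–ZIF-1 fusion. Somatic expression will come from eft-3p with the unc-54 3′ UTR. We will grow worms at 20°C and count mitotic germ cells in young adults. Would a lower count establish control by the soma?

Comments: A single selector decides which cells are affected. If its reach is wider than assumed, other cells' contributions get misassigned, as when the bone dye calcein also stains dead skin cells on a zebrafish jaw and exaggerates mineralization. Here, degradation inside germ cells could masquerade as somatic control.

The count alone wouldn't establish it. With TIR1 and auxin, these regulatory sequences can cause strong germline depletion, probably through weak expression there. Labs' results vary, and for your fusion this is only a suspicion, so check:

1. Measure germline GFP against tagged worms lacking the fusion, subtracting untagged background.
2. Compare germline-only with intestine-only and sheath-only degradation.
3. Claim somatic control only where counts fall and germline GFP is preserved.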